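A tag changes a protein's contacts, and can thereby change how severe a mutation appears. My reading offers a yeast example. Cells can live on a weakened Dbf2 kinase, but die when it also carries an uninduced degradation tag. The tag probably pushes the remaining activity below the minimum needed.

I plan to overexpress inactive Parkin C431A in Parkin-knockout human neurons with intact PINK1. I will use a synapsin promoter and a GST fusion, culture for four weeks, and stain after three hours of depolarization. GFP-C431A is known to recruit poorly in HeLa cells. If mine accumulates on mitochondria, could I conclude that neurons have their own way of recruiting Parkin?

I too would be observing the joint effect of a mutation and an attachment. C431A is my weakened kinase and GST my added tag, though I should suspect concealment of the defect where the yeast suffers aggravation. I could end up crediting neurons with something that my construct does.

That direction comes from what is known about Parkin. GST dimerizes, and lets C431A accumulate without ubiquitination feedback, probably because molecules bound to phospho-ubiquitin bring partners along. Such clustering is even used to capture transient E2 binding in images. The evidence comes from one cell line, so I will compare wild type and C431A with both GST and monomeric GFP in neurons. I will score over 100 cells in each of three experiments, with vehicle controls, and pursue a neuronal mechanism only if the monomeric mutant also accumulates.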